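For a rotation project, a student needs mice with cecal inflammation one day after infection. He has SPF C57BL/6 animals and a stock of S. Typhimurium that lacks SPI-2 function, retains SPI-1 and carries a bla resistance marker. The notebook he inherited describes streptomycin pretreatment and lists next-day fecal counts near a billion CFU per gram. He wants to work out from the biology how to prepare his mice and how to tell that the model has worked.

Reading those counts as proof of colitis could mean collecting almost healthy tissue. The reason follows from what each measurement records.

Fecal counts reflect growth in the lumen, which either streptomycin or ampicillin permits by thinning the microbiota. Lipocalin-2 reflects the host's response, which early on depends on bacteria expressing SPI-1 and invading tissue. Possessing SPI-1 therefore does not ensure inflammation.

The drugs leave different communities behind. After streptomycin, a SPI-2 mutant may flourish while provoking very little. After ampicillin, similar loads can come with about 100 times more day-one lipocalin-2. The precise trigger is unknown.

It follows that he should choose the drug for the inflammation it supports. He should gavage 20 mg ampicillin sodium salt in 50 µL sterile water once, then infect orally with 5 × 10^7 CFU after 24 hours. Because drug lingers, he must confirm resistance beforehand.

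Since communities vary and the evidence comes from one institution, a local pilot is necessary. Success means lipocalin-2 starts low and clearly exceeds 200 ng/g a day later, with colitis visible in cecal sections.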